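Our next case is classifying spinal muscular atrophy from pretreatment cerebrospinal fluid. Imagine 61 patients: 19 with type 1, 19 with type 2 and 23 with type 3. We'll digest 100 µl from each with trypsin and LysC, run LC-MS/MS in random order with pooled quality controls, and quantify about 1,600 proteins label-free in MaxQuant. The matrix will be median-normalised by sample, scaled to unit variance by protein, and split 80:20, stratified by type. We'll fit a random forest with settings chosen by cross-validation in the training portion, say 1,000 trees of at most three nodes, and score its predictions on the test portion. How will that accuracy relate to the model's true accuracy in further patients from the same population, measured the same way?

We notice that normalisation and scaling come before the split, so we should ask whether information from the test patients can influence the model. Median normalisation uses each sample's own values and passes nothing between patients. Scaling each protein does use all 61 samples, but it ignores their labels and preserves their order. A tree divides patients at thresholds, and rescaling a protein simply rescales those thresholds, so we would get the same predictions had we scaled using the training set alone.

Tuning does not compromise the test either, because the settings are chosen entirely within the training portion. Using 1,000 trees stabilises the vote, and any overfitting to the training patients would hurt predictions in the test set just as it would in new patients.

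We can therefore treat the test accuracy as an essentially unbiased estimate of this model's accuracy in further patients from the same population. Its precision is set by having only 12 or 13 test patients, each worth about eight percentage points. If the true accuracy were 75%, the standard error would be roughly 12 points, so scores of 8, 9 or 10 out of 12 would all be ordinary. We should report the score with a binomial confidence interval, expecting it to fall above or below the truth by chance, with no systematic inflation.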